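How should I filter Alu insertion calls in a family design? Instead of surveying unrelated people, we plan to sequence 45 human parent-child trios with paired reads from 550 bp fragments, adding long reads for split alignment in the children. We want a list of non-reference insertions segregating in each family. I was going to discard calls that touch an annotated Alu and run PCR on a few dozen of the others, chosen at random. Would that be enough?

No, because relatives are aligned to the same reference repeats as anyone else. Read pairs around reference Alus mimic insertions, an observation from viewing alignments rather than measuring errors. Candidates near 7SL RNA annotations are often false too, on the evidence of PCR of gene-interrupting calls with no matched set, and they are rare enough to escape your random draw. For paired calls, mask a full fragment length, 550 bp, either side of reference Alus. Leave long split reads free of that mask. Then discard calls of both kinds within 200 bp of 7SL.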